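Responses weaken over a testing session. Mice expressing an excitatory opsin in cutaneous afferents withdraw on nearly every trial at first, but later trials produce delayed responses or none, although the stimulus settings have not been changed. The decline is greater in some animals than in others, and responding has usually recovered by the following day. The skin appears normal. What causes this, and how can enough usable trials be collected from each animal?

The likeliest cause is cumulative adaptation to closely spaced stimuli, through opsin desensitization, afferent fatigue or central habituation. Overnight recovery and normal skin argue against injury. The possibilities can be separated as follows.

1. Local desensitization or fatigue is likely if the opposite paw still responds. ChR2 largely recovers within tens of seconds in darkness, while C fibers can need minutes. Shorten the pulses, lengthen the rests and keep aiming light off the skin.
2. Habituation or drowsiness is likely if both paws respond poorly, especially if a fresh mechanical stimulus is also less effective. Stimulate only when the mouse is awake and still, and shorten the session.
3. Light delivery may be drifting despite fixed settings. Measure power at the paw position before and after testing, and keep the floor clean and dry.

For the next attempt, acclimate mice for 30 to 60 minutes, then use single 5 to 10 ms pulses at the lowest reliable power. Alternate paws, allow two to three minutes per paw, and begin with about ten trials per session. Rotating among several mice makes good use of the waiting time.

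Randomize conditions and repeat a reference stimulus at the beginning and end. If responses still decline, spread shorter sessions over three or four days. Keep failures in the dataset and model trial number, since discarding them favors resistant animals.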